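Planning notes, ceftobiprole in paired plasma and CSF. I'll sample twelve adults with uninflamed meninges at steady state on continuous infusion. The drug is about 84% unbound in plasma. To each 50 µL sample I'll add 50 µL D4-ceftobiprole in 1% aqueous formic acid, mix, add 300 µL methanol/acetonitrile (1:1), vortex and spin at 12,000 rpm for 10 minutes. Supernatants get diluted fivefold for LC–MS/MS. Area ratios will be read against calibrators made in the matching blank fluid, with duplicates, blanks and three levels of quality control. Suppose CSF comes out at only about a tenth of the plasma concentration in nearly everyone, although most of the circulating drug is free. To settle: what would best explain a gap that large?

I'll trace the drug from the infusion onwards. If free drug equilibrated fully, CSF would reach about 0.84 of total plasma concentration, so a ratio of 0.1 leaves roughly an eightfold gap. Continuous infusion at steady state removes the usual explanation that CSF is lagging behind a plasma peak.

Being unbound only makes a molecule available to cross. Ceftobiprole is polar and charged, and it meets tight junctions in the brain capillaries and choroid plexus. Whatever gets through is carried away as CSF is replaced several times a day, and transporters may also pump it out. Slow entry against continuous removal holds the concentration low indefinitely.

Once it is in the tube, could the drug stick to the wall or hydrolyse? I would need to lose nearly 90% from CSF alone, in nearly everyone. A hydrophilic drug at these concentrations is unlikely to adsorb that heavily, and ordinary prompt, cold handling would not allow that much ring opening.

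Next I wonder whether it goes down with the pellet, leaving the standard behind. But the D4 compound is mixed in before precipitation, binding is weak and reversible, and acid and solvent release the bound portion. Both forms should partition alike, and calibrators in the matching fluid undergo the same losses. The direction is also wrong: plasma makes much the larger pellet, so trapping would lower the plasma result and raise the ratio. In the instrument, the labelled standard likewise tracks any ion suppression.

I would read the gap as real, and best explained by poor permeability of the uninflamed blood–brain and blood–CSF barriers combined with continuous clearance from CSF. Penetration is about 12% of the unbound plasma concentration. Active efflux may contribute, although these measurements cannot separate it from bulk CSF flow.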